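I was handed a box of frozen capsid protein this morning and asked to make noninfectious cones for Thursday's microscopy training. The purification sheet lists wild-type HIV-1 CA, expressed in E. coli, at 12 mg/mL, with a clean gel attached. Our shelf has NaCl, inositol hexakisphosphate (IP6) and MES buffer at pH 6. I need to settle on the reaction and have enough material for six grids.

Before thawing anything, I should consider whether these reagents suit the protein. They would be a poor choice for HIV-2 CA, which resists assembly in NaCl even at 3 M with IP6. For that protein I would use 1 M glutamate, which acts within minutes, and pH 7.0 for cones and tubes, since acid pushes it toward spheres. Labs disagree somewhat about that behavior, so I would test the two salts myself.

The sheet says HIV-1, however. This protein does not need glutamate, and IP6 at pH 6 is the established route to its cones. Glutamate could alter the particle shapes, and I have no reason to introduce it.

I will therefore follow our standard NaCl, IP6 and MES recipe, add the protein last and incubate at 37 °C. I will watch the absorbance at 350 nm against a blank, then stain one grid with 2% uranyl acetate to make sure the cloudiness comes from ordered cones. At 3.5 µL per grid, a single 100 µL reaction will cover the session comfortably.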